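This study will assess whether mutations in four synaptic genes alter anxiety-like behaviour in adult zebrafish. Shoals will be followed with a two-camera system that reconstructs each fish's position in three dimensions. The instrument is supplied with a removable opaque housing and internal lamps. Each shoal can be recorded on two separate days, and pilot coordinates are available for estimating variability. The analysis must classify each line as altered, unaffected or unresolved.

The natural first choice would be to record both sessions inside the housing and average them. However, the housing provides shelter, which can abolish even severe mutant bottom-dwelling. More precise tracking cannot recover behaviour that never occurs. Recording only without it could miss surface-dwelling that emerges under enclosure. Wild types may be indifferent to the change, so we will not use them to select a configuration.

1. Every shoal of ten will have one housed session and one with the transparent tank uncovered in the middle of the room. Order will be counterbalanced within genotype.
2. Tank and water depth will stay constant, and brightness will be matched as closely as possible. Each session will comprise five minutes of acclimatisation and ten minutes of recording.
3. We will define the smallest meaningful effect beforehand and set shoal numbers from pilot variance.
4. Vertical coordinates will be reduced to mean occupancy of the upper, middle and lower thirds per shoal and session.
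5. The model will include genotype, setting, their interaction and session, with a random intercept for shoal. We will report D, the mutant mean minus the wild-type mean, for each setting, together with D(exposed) − D(housed) and all confidence intervals.
6. A clear effect in either setting will mark a line as altered. It will be called unaffected under the named conditions only if both settings exclude a meaningful effect. Other lines will remain unresolved.
7. Follow-up will include an independent allele, a single-fish novel tank test, observation of covered and exposed home tanks, and endurance testing to exclude weakness.

Support for this design comes from a single gene family in one laboratory, so our interaction estimates will test its relevance here. We will not attribute an interaction solely to shelter, since background and lighting also change, or interpret surface preference as reduced anxiety.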